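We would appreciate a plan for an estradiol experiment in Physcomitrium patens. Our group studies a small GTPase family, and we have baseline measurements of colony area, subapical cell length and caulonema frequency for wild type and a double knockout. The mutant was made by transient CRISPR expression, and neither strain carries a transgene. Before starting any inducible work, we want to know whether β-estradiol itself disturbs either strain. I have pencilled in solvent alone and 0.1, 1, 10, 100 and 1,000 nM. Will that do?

Yes, your tenfold series is appropriate. Close spacing below 1 nM becomes necessary when XVE/LexA converts small amounts of estradiol into expression of a rescuing gene, so that doubling the dose can change the developmental state. Neither of your strains carries a transgene, so that response is absent. You are screening for side effects over a wide range, which is what a logarithmic series does well.

1. Prepare a separate thousandfold stock for each concentration in the same solvent. Add equal volumes to cooled medium so that every treatment contains 0.1% solvent.

2. Pour your five doses and the solvent control. Include plates with no additions as well, so that you can recognize an effect of the solvent itself.

3. Start both strains from tissue of the same age. Make protoplasts, let them regenerate under identical conditions, and transfer them to the test plates at similar densities.

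4. Use replicate plates and shuffle their positions in the growth chamber. Repeat the experiment with independently prepared tissue, aiming for at least three runs.

5. Photograph colonies five days after transfer. Measure area, subapical cell length and caulonema frequency from coded images so that the scorer does not know the treatment.

6. Move colonies to ammonium-free medium containing the same treatments, and count gametophores at four weeks to catch later effects.

7. Compare each strain with its own solvent control, because the mutant may already grow differently. Average the colonies within each plate, account for the run in your analysis, and report differences with confidence intervals.

If those intervals exclude changes large enough to matter to you, report that the strains tolerate estradiol up to 1 µM under these conditions. If an effect appears, test a few concentrations between the highest harmless dose and the lowest active one to establish your working limit.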